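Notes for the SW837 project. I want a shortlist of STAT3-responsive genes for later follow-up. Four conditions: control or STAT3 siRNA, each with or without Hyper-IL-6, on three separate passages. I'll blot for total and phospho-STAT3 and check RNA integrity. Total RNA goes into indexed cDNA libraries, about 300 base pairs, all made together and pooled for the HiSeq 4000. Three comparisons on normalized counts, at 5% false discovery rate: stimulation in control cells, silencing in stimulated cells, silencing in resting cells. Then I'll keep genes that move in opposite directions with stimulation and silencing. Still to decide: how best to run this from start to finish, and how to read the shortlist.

Our counts reflect each transcript's share of a library, so what else could move them? Preparation biases should largely cancel, because we compare each gene with itself in libraries made together. Index hopping on the HiSeq 4000 misassigns roughly a percent or two of reads at worst, which mainly softens extreme changes and would hardly create consistent reversals.

If STAT3 did nothing, could we still get hits? Our two main comparisons share the stimulated control, so its noise can mimic opposite movements, and siRNA off-targets could add a few. Requiring significance in both comparisons should leave few such genes beside a real Hyper-IL-6 response.

So we proceed as planned. We fix the knockdown and stimulation times, confirm both by blot, select poly(A) RNA or deplete ribosomal RNA, and use unique dual indexes with adapter cleanup. We give raw counts to DESeq2 or edgeR for normalization, with passage as a blocking factor. We keep genes significant in opposite directions for stimulation and for silencing in stimulated cells, using the resting comparison to flag basal dependence and expecting SOCS3 as a positive control.

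We read the shortlist as candidate STAT3-responsive genes, direct or indirect, and confirm our favourites by qPCR with an independent siRNA.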